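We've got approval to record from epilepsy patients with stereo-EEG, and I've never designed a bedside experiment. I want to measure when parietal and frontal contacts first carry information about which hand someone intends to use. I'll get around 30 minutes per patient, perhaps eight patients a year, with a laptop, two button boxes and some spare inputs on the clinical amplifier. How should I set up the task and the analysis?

I'd use a delayed response task, which separates intending from moving. Show a central shape for 200 ms to specify the hand, wait a random 1 to 1.5 seconds, then give an identical go signal for both hands. At about five seconds per trial, four blocks of 60 leave time for practice and rests. Reverse the shape mapping between blocks so you can distinguish hand from cue.

Feed a photodiode and both buttons into the spare inputs, with clinical engineering's approval, and sample at 1 kHz or more. Add EMG on both forearms, since early tensing can masquerade as intention.

Use bipolar referencing, and exclude seizure onset contacts and trials with discharges, errors or delay EMG. Extract 70 to 150 Hz power, with 13 to 30 Hz as a secondary measure. Decode hand using shrinkage LDA in trailing 50 ms windows, with both mappings balanced in training and test sets, and assess significance with permutations corrected across time.

Tiny twitches can survive rejection, so run the same decoder on each patient's EMG in accepted trials, from cue to go, with a pre-cue baseline. If it predicts the hand, treat neural decoding from then on as possibly movement-related, and check that your onsets hold in patients whose EMG is uninformative.

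Stronger signals reach significance sooner, so compare regions by time to half peak, with bootstrapped intervals. Prioritize patients with both parietal and frontal coverage, and treat the patient as your unit of replication.

If someone struggles with reversals, use the words "left" and "right", accepting some cue confounding. Rehearse everything, including the clinical data export, before your first patient.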